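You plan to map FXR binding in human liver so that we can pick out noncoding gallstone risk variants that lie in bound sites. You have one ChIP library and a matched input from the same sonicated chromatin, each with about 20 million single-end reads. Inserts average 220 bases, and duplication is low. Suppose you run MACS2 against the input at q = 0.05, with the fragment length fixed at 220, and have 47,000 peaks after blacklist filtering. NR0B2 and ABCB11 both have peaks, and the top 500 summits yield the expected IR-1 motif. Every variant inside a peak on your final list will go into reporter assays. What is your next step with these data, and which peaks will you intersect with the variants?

Peaks at NR0B2 and ABCB11, together with IR-1 in the top 500 summits, persuade me that the immunoprecipitation captured FXR. But those summits are about one percent of 47,000, and a variant in the weakest peak will cost as much to assay as one in the strongest.

A fragment can reach this library because FXR was crosslinked to it, because it touched an FXR-bound region, or because protein-rich, active chromatin stuck to the antibody or beads. The matched input accounts for shearing, copy number and mappability, but it never went through the pulldown, so it cannot remove that last route.

Amplification seems harmless given the low duplication. Single-end reads are adequate, the extension matches the inserts, and blacklisting has removed the worst mapping artifacts. MACS2 then asks whether reads exceed background, so its q value says nothing about why they do. Tightening it arbitrarily could discard real sites while retaining sticky ones.

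The intersection won't clean this up, since gallstone variants may favor active liver enhancers regardless of FXR. Such variants could even alter reporter activity and look like successes. I therefore need to know how far down the list the evidence for FXR extends. Direct binding should concentrate IR-1 near summits, whereas nonspecific recovery should not, and I can measure that with the existing data.

My next step is to rank all peaks by significance, divide them into bins of a thousand, and measure IR-1 frequency within 50 bases of each summit against equally sized flanking windows of similar composition. I will intersect the variants with all peaks above the rank where that central excess fades to background, including those without their own motif, since FXR can be tethered. If the excess persists to the bottom, that rule keeps all 47,000. I will fix the cutoff before viewing any overlaps. I am confident in the strongest peaks, and moderately expect the list to shrink substantially.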